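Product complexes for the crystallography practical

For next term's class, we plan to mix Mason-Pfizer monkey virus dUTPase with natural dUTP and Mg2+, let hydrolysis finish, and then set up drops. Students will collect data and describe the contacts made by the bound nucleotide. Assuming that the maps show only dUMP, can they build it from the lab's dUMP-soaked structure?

Yes, the soaked structure suits this preparation. It misleads in partly reacted co-crystals of this enzyme with α,β-imido-dUTP, where it fails to cover an extra peak at the α-phosphorus. Those need a reference from sibling co-crystals left over 4 days to finish reacting. The class will use natural dUTP added before crystallization, which yields the same pose as soaking.

1. Refine the protein with the nucleotide left out, so that the first difference map shows the ligand with little model bias.
2. Align the soaked structure using protein atoms, so that the ligand's position is carried over relative to its binding site.
3. Copy its dUMP into the density as a single species. No substrate remains, so there is no second nucleotide to share the occupancy.
4. Refine the complex and inspect the difference map, as for any ligand, to catch ordinary building errors.
5. Measure the contacts from the refined coordinates, since these reflect the students' own data, and list the dUMP soak as the reference in the report.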